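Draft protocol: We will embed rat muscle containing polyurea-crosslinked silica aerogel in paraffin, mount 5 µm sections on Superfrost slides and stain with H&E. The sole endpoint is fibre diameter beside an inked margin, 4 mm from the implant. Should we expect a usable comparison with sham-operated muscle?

Comments: A thin slice will pass through successive baths, and moving liquid can carry off whatever is weakly held. Rinsing printed gene-delivery arrays, for instance, can mix neighbouring spots, possibly by dislodging vector or cells.

This aerogel readily leaves Superfrost slides early in staining, so expect a gap. Studying the implant or its interface would call for egg albumin-coated glass. Your fibres, however, lie millimetres away and are located by ink, so losing the implant cannot change their diameters. The comparison should be usable as drafted.

1. Cut across the fibres and mount on Superfrost.
2. Stain implanted and sham sections together.
3. Measure the fibres beside the ink in both groups.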